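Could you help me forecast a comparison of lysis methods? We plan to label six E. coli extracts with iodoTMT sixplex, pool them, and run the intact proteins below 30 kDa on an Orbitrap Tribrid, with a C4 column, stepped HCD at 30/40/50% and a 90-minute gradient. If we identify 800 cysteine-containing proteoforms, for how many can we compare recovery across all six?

You are asking a single fragmentation scan both to name each molecule and to measure it. When two readouts share a setting, the one it suits less can disappear while the other makes the run look healthy.

Here the setting suits naming. Intact proteoforms need much more energy to shed reporters than to give sequence fragments, so expect all six channels for only about a quarter, or 200. Those ratios may look accurate, but most of your comparison will be blank.

Acquire two MS2 scans per precursor instead: CID at 25% normalized energy for identification and HCD at 80% for reporters. You will lose roughly 30% of total identifications, though perhaps only a tenth of those containing cysteine, and completeness should rise to about 60%, roughly doubling your yield to some 400. Count complete reporter sets in a pilot, and base your forecast on that.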